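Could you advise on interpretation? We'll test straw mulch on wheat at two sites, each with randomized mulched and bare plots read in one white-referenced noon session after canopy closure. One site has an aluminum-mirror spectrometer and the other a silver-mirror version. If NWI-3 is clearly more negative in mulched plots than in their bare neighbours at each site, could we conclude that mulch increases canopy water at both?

Two instrument builds make me pause, because replicates can't expose a bias built into their shared setup. Membrane fusion assays, for instance, can repeat nicely and still change when the fluorescent labels trade places. In your field, different optics can offset 970 nm indices despite white referencing, so one site could falsely appear wetter.

For that to mislead you, the two sides of a comparison must come from different instruments. Each of your mulch contrasts comes from one instrument in one session, so an offset moves both treatments and drops out of their difference.

Go ahead with the ordinary analysis, estimating mulched minus bare, with its interval, at each site. The result you describe would support more canopy water under mulch at both, with no instrument correction.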